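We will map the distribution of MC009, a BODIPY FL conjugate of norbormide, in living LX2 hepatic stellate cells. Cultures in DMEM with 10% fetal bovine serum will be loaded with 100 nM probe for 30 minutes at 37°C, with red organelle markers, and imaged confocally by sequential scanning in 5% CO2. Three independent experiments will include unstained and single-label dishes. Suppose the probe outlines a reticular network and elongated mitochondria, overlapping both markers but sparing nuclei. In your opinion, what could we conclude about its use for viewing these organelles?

The design supports a straightforward reading of the localisation. Unstained dishes account for autofluorescence, while single-label dishes and sequential scanning guard against bleed-through creating false overlap. A reticular network and elongated structures that coincide with their respective markers, across three experiments, are good evidence of endoplasmic reticulum and mitochondrial labelling.

Because norbormide is a rat toxicant, it is natural to ask whether these are images of injured cells. For that to matter, the conjugate would have to disrupt the organelles within about 30 minutes at 100 nM. Norbormide's toxicity is highly selective for rats and its effects in vitro generally require micromolar concentrations, whereas LX2 cells are human and serum binding should lower the free dose further. The images also argue against injury, since acutely stressed mitochondria typically fragment or swell, and damaged reticulum tends to form vesicles.

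You could conclude that MC009 enters living LX2 cells and is suitable for short-term viewing of the endoplasmic reticulum and mitochondria together, without staining nuclei. As it labels both, a second marker is needed wherever they must be distinguished.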